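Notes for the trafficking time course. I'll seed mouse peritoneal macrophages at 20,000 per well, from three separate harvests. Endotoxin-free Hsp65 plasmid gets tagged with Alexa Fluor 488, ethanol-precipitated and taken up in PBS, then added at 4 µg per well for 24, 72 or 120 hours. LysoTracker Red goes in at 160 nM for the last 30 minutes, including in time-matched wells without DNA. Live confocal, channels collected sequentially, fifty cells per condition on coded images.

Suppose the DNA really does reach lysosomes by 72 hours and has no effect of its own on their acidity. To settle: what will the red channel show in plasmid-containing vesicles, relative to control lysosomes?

Plasmid-containing lysosomes should be LysoTracker-positive at 72 hours, and about as bright in red as lysosomes in the time-matched wells without DNA. Green puncta will overlap red ones, and the same should hold at 120 hours wherever label remains. At 24 hours, any plasmid still in earlier, less acidic endosomes may look dimmer in red.

LysoTracker accumulates according to acidity, so unchanged pH means similar loading. Could the Alexa tag itself alter that? It would have to carry protons across the membrane, inhibit the pump or quench the probe. Alexa 488 is a membrane-impermeant anion with essentially no buffering at lysosomal pH, and typical labelling adds only roughly one dye per several dozen bases. Any energy transfer would run from green to red, so it wouldn't dim directly excited LysoTracker, and sequential collection keeps green bleed-through negligible. The tag won't change the result.

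I'll compare red intensity in green-positive vesicles with control lysosomes, averaged per cell and then per harvest, expecting a ratio near one from 72 hours.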